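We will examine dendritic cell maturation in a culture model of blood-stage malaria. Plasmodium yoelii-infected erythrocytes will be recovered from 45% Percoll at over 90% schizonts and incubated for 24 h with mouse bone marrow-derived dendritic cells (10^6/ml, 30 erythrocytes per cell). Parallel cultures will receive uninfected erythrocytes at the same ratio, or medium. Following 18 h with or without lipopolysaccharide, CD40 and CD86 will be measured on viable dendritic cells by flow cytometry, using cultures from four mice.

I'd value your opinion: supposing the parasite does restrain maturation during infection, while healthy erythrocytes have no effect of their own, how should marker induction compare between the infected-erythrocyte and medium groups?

I'll start with the Percoll, since the infected cells pass through it and the controls may not. Its coated silica particles are largely inert, and washing leaves little behind. Endotoxin picked up during preparation could activate the dendritic cells early and blunt their later response, mimicking suppression. That would take a stimulatory dose surviving the washes, which seems unlikely with clean reagents, and I would see it as raised markers in the cultures without lipopolysaccharide.

The gradient can also collect leukocytes and platelets alongside schizonts. At 30 erythrocytes per dendritic cell, a few percent contamination means roughly one leukocyte per dendritic cell, so I'd check a smear and gate on CD11c. Still, those cells would have to supply strong opposing stimulation to erase the inhibition, and I see little reason to expect that.

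Then I consider the incubation itself. Schizonts will deteriorate or rupture over 42 hours, releasing haemoglobin and haemozoin, but that exposure is also part of infection. Ingested pigment can alter scatter and background fluorescence, though probably too little to conceal a substantial change in these markers. Viability gating and each group's own unstimulated baseline cover most of that concern.

So I expect lipopolysaccharide to induce CD40 and CD86 less strongly after infected erythrocytes than after medium, probably as a partial reduction. Uninfected erythrocytes should give about the same induction as medium, and cultures without lipopolysaccharide should stay near the immature baseline.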